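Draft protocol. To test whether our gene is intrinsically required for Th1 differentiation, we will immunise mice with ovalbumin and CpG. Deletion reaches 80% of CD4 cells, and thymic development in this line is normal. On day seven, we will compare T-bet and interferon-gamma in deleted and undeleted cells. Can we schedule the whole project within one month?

Comments. Normal thymic development answers the familiar objection that the cells never matured properly. However, the controls are a minority within a population that amplifies its own response. If most members stop signalling, the rest may fail for want of encouragement.

Interferon-gamma reinforces T-bet, so undeleted cells might sink with the mutants, making a necessary gene seem dispensable. This can happen in Th2 responses, probably through IL-4 shortage. Here it is only a suspicion, since IL-12 and NK cells may compensate.

Equally weak responses would leave an intrinsic requirement open, so reserve about three months:

1. Immunise separate control mice alongside, and check whether the undeleted cells match theirs.
2. If they fall short, reconstitute irradiated hosts with equal parts of congenically marked control and mutant marrow.
3. Wait at least eight weeks, then immunise.
4. Confirm a strong control-donor response, repeating with less mutant marrow if necessary.
5. Exclude host cells, and decide by a paired comparison of donors within each mouse.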